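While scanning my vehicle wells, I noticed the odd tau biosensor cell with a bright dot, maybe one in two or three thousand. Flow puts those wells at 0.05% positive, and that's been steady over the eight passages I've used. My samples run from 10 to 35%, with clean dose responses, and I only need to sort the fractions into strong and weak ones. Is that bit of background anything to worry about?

No, that's a normal, low background for a tau biosensor line. One cell in two or three thousand is about 0.03 to 0.05%, so your eyes and the cytometer agree, and even your weakest sample is 200 times higher. The occasional dot is usually a spontaneous aggregate or a bit of bright debris, and a level that has held for eight passages gives you no reason to reclone or change the protocol.

You can go ahead and rank the fractions. Subtracting the vehicle value is fine if it's your usual practice, but it only turns 10% into 9.95% and won't change any of your calls.

For the strong and weak split, these points will matter more than the background:

- Compare fractions at one dose on the rising part of the curves, since strong fractions bunch together near the plateau. Use equal volumes to see where most of the activity ends up, or equal tau to see which is most potent per amount.
- Choose the cutoff before assigning the fractions, ideally at a natural gap in the values, and call any whose replicates straddle it intermediate. Triplicate wells with 10,000 to 20,000 single cells each are plenty at these rates.
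- If the fractions are spread over several days, include an aliquot of the same reference sample on each plate and express the results relative to it, because seeding efficiency varies between runs.

If two fractions are close and their order matters, your existing dose responses should separate them better than a single point. Integrated FRET density, the percentage positive multiplied by the median FRET intensity of those cells, is another option if you're reading FRET.

Keep running vehicle wells with the same gating as you do now. I'd only thaw an earlier vial if the background began climbing steadily over successive passages, say towards 0.5 to 1%. In the write-up, one sentence giving the 0.05% vehicle value covers it.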